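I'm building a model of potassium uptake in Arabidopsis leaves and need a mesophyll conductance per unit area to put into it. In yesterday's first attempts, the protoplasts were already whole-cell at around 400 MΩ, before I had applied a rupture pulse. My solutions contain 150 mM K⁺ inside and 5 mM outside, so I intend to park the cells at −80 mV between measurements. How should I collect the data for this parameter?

Change the parking voltage first. With no gigaseal before break-in, sitting at −80 mV often brings an ever larger inward current and eventually kills the cell, and your model could inherit that drift as uptake.

Dial in 0 mV before touching the protoplast. Wait for the current to subside and flatten, which typically takes under ten minutes. Then pulse briefly, resting at zero for 20–30 seconds each time. The K⁺ channels will stay open, so routine leak subtraction would erase real conductance. This advice reflects one lab's experience, so try it on a few cells first.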